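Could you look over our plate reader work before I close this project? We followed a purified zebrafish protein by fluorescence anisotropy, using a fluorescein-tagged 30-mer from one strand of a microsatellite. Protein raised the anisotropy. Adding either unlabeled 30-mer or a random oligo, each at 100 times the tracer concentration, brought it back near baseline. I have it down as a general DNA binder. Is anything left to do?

Displacement depends on a competitor's concentration as well as its affinity, in a well just as in a gel. At 100-fold excess, even a poor ligand can displace most of your tracer, so strong selectivity remains possible. The opposite strand, which you haven't tested, could also be the better target.

Label each microsatellite strand, the duplex and composition-matched scrambles of equal length. Titrate protein into each without competitor, keeping DNA well below the dissociation constant (Kd). Fit the curves and compare apparent Kd values. Similar values would support nonspecific binding among those sequences.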